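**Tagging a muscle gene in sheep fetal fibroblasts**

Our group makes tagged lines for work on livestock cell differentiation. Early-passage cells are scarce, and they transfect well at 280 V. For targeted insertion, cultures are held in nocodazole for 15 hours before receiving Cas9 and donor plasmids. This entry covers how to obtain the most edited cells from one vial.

Most people would reuse 280 V, but overnight arrest can make a familiar pulse lethal.

1. Start near 235 V, because arrested fibroblasts need a weaker field.
2. Pilot 210 and 280 V alongside it, choosing by live transfected yield. Results elsewhere are mixed, and sheep cells and endogenous genes are untested.
3. Consider replacing pretreatment, which helps only slightly, with 70 µg/ml nocodazole in the cuvette at 280 V. Apparent knock-in may increase severalfold.
4. Verify that gain with a matched DMSO control and sequencing of both junctions, since apparent edits can mislead.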